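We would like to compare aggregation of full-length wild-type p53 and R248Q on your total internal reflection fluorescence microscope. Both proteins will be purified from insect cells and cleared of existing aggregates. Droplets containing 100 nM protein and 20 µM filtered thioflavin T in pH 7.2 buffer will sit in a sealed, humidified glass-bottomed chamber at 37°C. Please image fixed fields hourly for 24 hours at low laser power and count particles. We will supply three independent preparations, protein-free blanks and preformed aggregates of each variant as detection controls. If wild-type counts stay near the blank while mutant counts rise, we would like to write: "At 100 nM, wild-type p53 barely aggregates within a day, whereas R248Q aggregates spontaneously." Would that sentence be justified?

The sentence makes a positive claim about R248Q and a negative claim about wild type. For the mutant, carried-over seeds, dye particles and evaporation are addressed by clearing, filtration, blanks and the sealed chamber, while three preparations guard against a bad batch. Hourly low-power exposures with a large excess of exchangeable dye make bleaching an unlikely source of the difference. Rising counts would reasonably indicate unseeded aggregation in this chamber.

The negative claim requires that wild type had a fair chance to aggregate. Apart from buffer, its one companion in the droplet is thioflavin T, chosen precisely because it binds assembled protein, and at 20 µM it outnumbers p53 two hundred to one. I cannot assume that such a ligand is a passive observer over 24 hours. The preformed aggregates test whether it stains a finished product, which leaves its influence on formation unexamined.

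This argument identifies a gap without predicting an effect. The missing fact had to be measured, and the data so far are sparse for this dye: at the proposed concentration it tends to hold back aggregation of dilute full-length p53, and even half as much can do so. Near 1 µM, particles remain visible and their formation seems little affected. Wild type might thus look inert because it was inhibited, and the mutant's rise could be understated too.

My answer is no, and I would change the recipe before collecting data. Image both variants in 1 µM thioflavin T, and keep a parallel set of droplets unstained until the final time point, when they receive that same concentration. A statement that wild type forms few aggregates becomes defensible only if its counts stay low in both sets.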